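Some amyloid-forming proteins give polymers that dissolve only partly when boiled in SDS, and some of these polymers enter an agarose gel only after boiling. This matters when you test an unfamiliar prion domain by semi-denaturing detergent agarose gel electrophoresis (SDD-AGE). The usual approach looks for a smear in an unheated sample and expects boiling to collapse it to monomer. Running only unheated samples can miss an amyloid, and requiring collapse can make you reject one. Be alert when cells contain filaments that bind thioflavin T, but the unheated lane has no smear or the boiled lane still has one.

Both behaviors occur with YFP fusions of Ogataea methanolica Sup35. Polymers of its N domain and of its longer NM region partly survive boiling, and only those of the N domain need boiling to enter the gel. The likely explanation is that these amyloids are unusually heat-stable, and that unheated N-domain polymers are too large to enter. Alternatively, the boiled smear could be nonamyloid material formed during lysis or heating.

For every construct, split the lysate in loading buffer. Hold one aliquot at room temperature for 7 minutes, boil the other for 7 minutes, and look for polymers in both lanes. You need both, because boiling reveals some polymers and erases others, including those of Saccharomyces cerevisiae Sup35. Include a known heat-sensitive amyloid on the same gel and confirm that it collapses.

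Workable conditions are to clear lysates at 1,600 g for 10 minutes, bring them to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, and run them on 1.8% agarose with 0.1% SDS.

A workable way to score the gel is to count a smear in either lane as evidence of amyloid, without requiring collapse to monomer. A smear alone does not prove amyloid structure. Support it by looking in cells for assemblies that both stain with thioflavin T (30 μM, 20 minutes) and survive 10% 1,6-hexanediol (10 minutes, with a permeabilizing agent). Hexanediol resistance alone is not enough, since condensates can become resistant without forming detectable amyloid filaments.

Boiling resistance and entry only after boiling are established for tagged constructs of this one ortholog expressed in S. cerevisiae. Whether they extend to other prion domains, untagged proteins or native hosts is uncertain, so do not assume the usual pattern there. Keep conventional scoring for constructs whose polymers are already known to enter the gel unheated and dissolve on boiling. For any other construct, run and score both lanes before calling it negative.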